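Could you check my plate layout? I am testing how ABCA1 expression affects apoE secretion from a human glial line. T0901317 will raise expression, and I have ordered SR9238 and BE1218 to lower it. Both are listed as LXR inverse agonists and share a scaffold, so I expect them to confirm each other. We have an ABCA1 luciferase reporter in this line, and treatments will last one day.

Measure each ligand's direction before fixing the layout, because neither the listing nor the scaffold establishes it. In astrocytoma cells, SR9238 and its relative GSK2033 suppress the ABCA1 reporter, but BE1218 partially activates it. This assignment is provisional, so titrate your compounds in your line and secretion medium. Score each as 100 × (compound − vehicle)/(T0901317 maximum − vehicle). At your working concentration, negative scores beyond replicate error belong in the lowering arm, while intermediate positive scores need their own arm. Support the assignments by measuring SRC1 coactivator recruitment to LXRβ.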